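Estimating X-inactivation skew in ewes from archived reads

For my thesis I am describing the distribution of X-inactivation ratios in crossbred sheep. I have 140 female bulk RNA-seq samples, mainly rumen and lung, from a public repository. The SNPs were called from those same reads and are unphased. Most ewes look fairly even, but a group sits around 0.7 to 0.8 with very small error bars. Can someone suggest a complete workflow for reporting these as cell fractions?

Call those values X-linked allelic imbalance until you have examined autosomes from the same samples. A small share of public sheep data is imbalanced there as well, for reasons not yet established. Small error bars, reference-bias filters and a steady ratio along the X will not expose such samples, and including them stretches the tail of your distribution.

1. Clean the SNP set. Apply a mapping-bias correction, set a minimum of ten reads per allele, and keep one SNP per gene, the deepest. Its average reference fraction over samples must be within 0.40–0.60.

2. Exclude pseudoautosomal and escape regions. In ewes initially estimated at 0.70 or more, these show up as one-megabase bins with means below about 0.65. Use lower cutoffs for both if skew is uncommon.

3. Fit the X. Because phase is unknown, transform each reference fraction r to x = max(r, 1 − r). Fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) to a minimum of ten SNPs by maximum likelihood, allowing μ from 0.5 to 1.

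4. Fit the controls, on which everything else depends. Look up the two autosomes nearest the X in size in your assembly. For all 140 samples, put them through identical variant calling, SNP filtering and fitting. See for yourself whether the bulk fall in the expected 0.50–0.60 range.

5. Remove any ewe with an estimate of at least 0.60 on either control. Graph one autosome against the other, and each against the X. When all three are high, something global is at work, perhaps pooling, contamination or chimerism. When just one autosome is high, remove her anyway, as other allelic effects may extend to the X.

6. Report μ for the remaining ewes as the approximate fraction of sampled cells sharing one active X, without labeling it maternal or paternal.

In your thesis, note that this empirical screen leaves X-specific artifacts possible and that estimates below 0.60 resolve poorly from balance. The workflow does not suit highly inbred flocks, and near-complete skew is invisible without DNA genotypes.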